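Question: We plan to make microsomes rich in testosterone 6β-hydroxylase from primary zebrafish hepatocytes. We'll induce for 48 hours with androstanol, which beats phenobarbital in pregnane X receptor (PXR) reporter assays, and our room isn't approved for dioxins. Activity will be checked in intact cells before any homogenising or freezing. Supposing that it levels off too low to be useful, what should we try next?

Best answer: Most people would blame enzyme damage during preparation, but your check comes before the cells are broken.

I'd look at how the inducer was picked. It won a contest in one kind of cell, and you need it to perform in another. A stand-in assay can share a receptor with the real system without sharing everything else that limits the response, such as how long a compound survives. If those limits bear unequally on the candidates, their order can change.

Your stand-in is the reporter line, and your winner is a steroid going into liver cells. They may clear it faster than reporter cells do, though that explanation is untested. You could decide that the cultures have little more enzyme to give, when the compound you passed over would draw out much more.

In zebrafish hepatocytes, the reporter is a fair guide to the concentrations that induce, but it can put the maxima in the wrong order. Expect phenobarbital to give about twice the 6β-hydroxylation that androstanol does, even though fish lack the constitutive androstane receptor through which it acts in mammals. Its half-maximal concentration is near 0.9 mM, so a series ending at 100 µM would miss most of the effect. Run it up to about 3 mM for 48 hours, check viability at each dose, and make your microsomes at the dose that gives the most activity in healthy cells.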